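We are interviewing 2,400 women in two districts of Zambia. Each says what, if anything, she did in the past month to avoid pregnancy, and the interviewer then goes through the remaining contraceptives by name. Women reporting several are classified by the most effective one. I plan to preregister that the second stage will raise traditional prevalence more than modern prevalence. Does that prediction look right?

Predict the reverse. Naming each method uncovers substantial modern use, and even implant and injectable reports can double in some places. Your coding also counts women using both types as modern.

Calculate weighted percentage-point changes in modern-only (ΔM), traditional-only (ΔT) and combined use (ΔC). Expect the modern gain, ΔM + ΔC, to exceed ΔT. Also report the traditional gain counting every method, ΔT + ΔC, which the modern gain can still rival.

Findings differ between research groups, so pilot in both districts and check added reports against insertion or injection dates.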